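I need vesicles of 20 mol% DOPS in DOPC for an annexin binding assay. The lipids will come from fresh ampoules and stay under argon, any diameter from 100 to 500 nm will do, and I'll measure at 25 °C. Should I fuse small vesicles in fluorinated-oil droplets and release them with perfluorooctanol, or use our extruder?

Most people would ask about oxidation, but fresh stocks under argon largely cover that.

My concern is that one route ends by throwing away a phase that has touched your sample. Whenever components differ in how readily they leave with the waste, the remainder changes its proportions. Rinsing seedling roots, for instance, strips off clumping bacteria, so colony counts underrate them against dispersed strains.

Your waste is the oil. If DOPS survives better than DOPC, you will credit 20% DOPS with binding that needs more. That is only a suspicion, but with DOPG the droplet route retains DOPC about a third as well, and DOPG's share can more than double.

Since size is flexible, extrude. Should you later need droplets, analyse a pilot and its starting mix by LC-MS with internal standards. Divide each target fraction by that lipid's relative retention, rescale to 100%, and verify the finished composition.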